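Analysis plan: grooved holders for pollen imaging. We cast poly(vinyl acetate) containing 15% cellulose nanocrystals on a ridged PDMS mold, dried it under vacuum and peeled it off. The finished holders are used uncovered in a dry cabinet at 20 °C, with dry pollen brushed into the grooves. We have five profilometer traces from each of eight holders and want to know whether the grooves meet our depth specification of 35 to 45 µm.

We will take groove depth directly from the profilometer traces. Cast films of this composite lose half to three quarters of their channel depth when soaked and thermally bonded to a cover, and that use calls for heat-pressing them on the mold first. Our holders stay dry, cool and uncovered, so the measured groove is the one the pollen will occupy, and pressing is unnecessary. We will average the five traces for each holder, report the mean and standard deviation across holders, and accept each holder whose average falls between 35 and 45 µm.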